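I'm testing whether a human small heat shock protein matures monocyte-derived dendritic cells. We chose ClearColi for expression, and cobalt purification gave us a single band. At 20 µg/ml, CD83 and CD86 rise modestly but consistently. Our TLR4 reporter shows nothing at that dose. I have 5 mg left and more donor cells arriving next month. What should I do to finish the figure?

Treat the stock with polymyxin B resin before using more donors. ClearColi proteins can carry stimulants, likely TLR2-activating lipoproteins, that produce just this modest rise. The resin can remove much of their activity despite your negative TLR4 result.

Exchange into PBS, pH 7.4, at 1 mg/ml. Keep 1 mg for an untreated reference and a small stability and recovery test, since the recipe is not widely validated. Tumble the other 4 mg with 800 µl of twice-washed resin for 8 hours at room temperature. Then discard the beads, sterile-filter and recheck the concentration.

Your choice of test cells matters greatly. Use THP-1 NF-κB reporters carrying extra CD14, TLR4 and MD2, because the parental line can look nearly quiet even when its lipopeptide control works beautifully. Run matching dilutions of both samples around 20 µg/ml for 24 hours, with buffer, ultrapure LPS and lipopeptide wells.

You want the treated sample to resemble buffer, so repeat with new resin if needed. Then retest the dendritic cells, and claim maturation only if a mammalian-made version also causes it.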